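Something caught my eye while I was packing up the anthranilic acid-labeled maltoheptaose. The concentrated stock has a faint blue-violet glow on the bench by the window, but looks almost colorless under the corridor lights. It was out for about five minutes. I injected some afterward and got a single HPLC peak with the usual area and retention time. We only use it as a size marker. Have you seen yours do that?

That glow is normal. Anthranilic acid absorbs the near-UV in daylight and fluoresces blue-violet, whereas corridor lights give off very little UV. Five minutes by the window is harmless, as your HPLC confirms, so freeze it in the dark as usual and keep using it.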